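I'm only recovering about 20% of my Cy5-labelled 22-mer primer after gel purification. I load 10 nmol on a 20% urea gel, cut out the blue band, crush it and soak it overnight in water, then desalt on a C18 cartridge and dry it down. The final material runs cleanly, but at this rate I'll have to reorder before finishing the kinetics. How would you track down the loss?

My bet is the C18 step, since oligos bind poorly without enough salt or ion-pairing agent. Follow the Cy5 absorbance at 650 nm through each fraction (1 nmol in 1 mL reads about 0.25).

1. If the flow-through is blue, add TEAA to 0.1 M and reload slowly onto a cartridge conditioned with acetonitrile, then TEAA.
2. If the gel stays blue, freeze and thaw it, then extract twice in 0.3 M sodium acetate, shaking at 37 °C in the dark.
3. If the cartridge stays blue, elute again with 60% acetonitrile.
4. If the tube stays blue, redissolve warm and avoid overdrying.

Check the crude too, since truncated or unlabelled oligo may inflate your 10 nmol. If C18 remains troublesome, ethanol precipitate with glycogen instead.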